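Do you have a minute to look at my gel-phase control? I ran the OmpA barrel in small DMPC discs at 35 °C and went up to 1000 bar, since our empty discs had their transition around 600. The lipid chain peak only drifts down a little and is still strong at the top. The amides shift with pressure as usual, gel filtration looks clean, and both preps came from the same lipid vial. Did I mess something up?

Probably not. Your OmpA discs are most likely still fluid. Lipids pack poorly against a barrel, and even a small one can delay DMPC gelation by roughly 600 bar, like lowering the melting point by 10 °C. That would put your midpoint near 1200 bar, though your offset may differ. I'd consider these causes in order:

1. The barrel is disrupting chain packing. Repeat at about 25 °C, which should bring the midpoint within range, or go to 2000 bar if your cell is rated for it. Take 100 bar steps, waiting 15 minutes each, and look for a sigmoidal drop in the chain peak.
2. The loaded discs are short of lipid. Measure DMPC per disc by phosphate assay or quantitative phosphorus NMR, and reassemble with more if it is low after allowing for the barrel.
3. Detergent carried over with OmpA is keeping the chains fluid, which gel filtration won't reveal. Look for its signals in a proton spectrum, and treat with fresh Bio-Beads if needed.

The quickest check is an ambient-pressure melt of both preps, from 40 down to 5 °C in 3 degree steps, plotting chain peak intensity against an internal standard. Expect the OmpA discs to melt lower. A gradual loss with no inflection suggests too little free lipid, while a melt that moves upward after Bio-Beads implicates detergent.

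Take your gel-phase control at a pressure past the loaded discs' own transition, though the lipids nearest the barrel probably stay disordered even there. If the transition is too broad, move to larger MSP1D1 or MSP1E3D1 discs. Keep this run, too, as it shows how the amides respond to pressure without a cooperative lipid transition.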